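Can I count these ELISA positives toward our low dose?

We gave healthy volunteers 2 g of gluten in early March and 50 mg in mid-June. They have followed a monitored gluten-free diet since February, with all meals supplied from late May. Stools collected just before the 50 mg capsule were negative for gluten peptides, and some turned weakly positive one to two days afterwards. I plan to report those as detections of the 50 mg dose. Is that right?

Best answer: Your doses are about three months apart, so yes. Attribution becomes doubtful when a small dose follows grams of gluten by only a week or so, because the earlier peptides can reappear at low concentrations even after negative stools. A March dose is far too distant to explain June results, and the diet was controlled in between.

Your positives follow negative baselines and fall within the roughly 0.5–3 days expected for 50 mg. Divide the number of volunteers positive in that window by the number sampled, and report it with a confidence interval.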